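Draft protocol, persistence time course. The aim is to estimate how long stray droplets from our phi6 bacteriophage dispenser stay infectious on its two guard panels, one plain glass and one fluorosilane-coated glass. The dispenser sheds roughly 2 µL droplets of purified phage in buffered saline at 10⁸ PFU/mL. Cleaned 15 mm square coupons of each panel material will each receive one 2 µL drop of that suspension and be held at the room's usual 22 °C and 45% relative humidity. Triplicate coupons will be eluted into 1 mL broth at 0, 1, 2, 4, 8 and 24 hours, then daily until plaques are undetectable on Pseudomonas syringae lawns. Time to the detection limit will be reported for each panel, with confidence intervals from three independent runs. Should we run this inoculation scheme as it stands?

A drop will spread on clean glass and bead on fluorosilane, so we should expect different drying times and different deposits. That matters for an enveloped phage like phi6, whose survival can depend on how salts concentrate as water leaves. Should we then force the drops to have the same footprint? We might if we wanted to isolate surface chemistry, but we want to know what happens to stray droplets on these panels. Real ones will spread or bead in the same way, so equalizing them would remove part of the answer.

Next we ask whether the inoculum is realistic. Purified phage in saline would be a poor substitute for respiratory fluid, and 2 µL a poor substitute for fine aerosol, but here they are what the dispenser sheds. The temperature and humidity also match the room, and a drop this small should fit comfortably on a 15 mm coupon.

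Do we have enough range? Each coupon receives 200,000 PFU. If we assume that 100 µL of the 1 mL eluate is plated, one plaque represents 10 PFU per coupon, giving about four logs to follow. Time to the detection limit depends on the starting dose, but ours is the real dose and is the same on both panels. Elution could differ between surfaces, though a modest difference is small against that range, and we have no sign of a large one. Finally, the early samples cover rapid loss and the daily ones cover a long tail, locating each endpoint to within its sampling interval.

We can be confident that this inoculation scheme represents the contamination we care about, and we should run it as it stands.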